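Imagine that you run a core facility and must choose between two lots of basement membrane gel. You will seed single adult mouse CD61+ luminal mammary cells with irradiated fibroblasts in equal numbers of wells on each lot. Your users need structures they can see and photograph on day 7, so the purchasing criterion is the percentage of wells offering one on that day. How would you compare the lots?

Count the visible organoids and compare the percentages. Use the same cell preparation for both lots, settle beforehand what counts as an organoid, and have someone score the coded plates on day 7. For each lot, divide positive wells by seeded wells, then put a confidence interval on the difference.

Some of you will remember that these luminal cells can leave a well looking empty even though it contains colony-forming cells. Indeed, inspection finds only about half the wells that replating does. That matters when you ask how often a cell yields progenitors, especially against basal cells, where few wells are missed. For that question, you would replate pilot wells from each population, blank ones included.

But look at our purchasing criterion. It is visibility on a particular day. A well with nothing to photograph is correctly scored as negative, whatever might grow from it later.

So call your result the day 7 visible organoid frequency, and buy the lot that does better. If they are indistinguishable, choose on price.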